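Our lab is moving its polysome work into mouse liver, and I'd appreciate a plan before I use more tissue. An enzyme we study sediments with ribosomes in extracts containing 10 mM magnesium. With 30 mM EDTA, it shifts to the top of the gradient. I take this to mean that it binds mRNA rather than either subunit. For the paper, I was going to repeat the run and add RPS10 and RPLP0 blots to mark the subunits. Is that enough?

You also need rRNA profiles, because both markers may leave their subunits. In human cell lysate, your EDTA dose appears to send essentially all RPS10 to the light fractions, along with some RPLP0. Support for this is limited and qualitative, so treat it as something to test in liver.

Divide one extract into treated and untreated portions, and collect both gradients completely, starting with the layer you loaded. Split each fraction for RNA and protein. Use absorbance together with 18S and 28S rRNA to place the subunits in each run, remembering that magnesium-depleted particles unfold somewhat and travel less far. Make sure that polysomes and monosomes have disappeared without rRNA breakdown.

Next, probe every fraction and the input for your enzyme and both markers. Full-length RPS10 at the top, separated from 18S, means that it has been shed. Keep a marker for the treated gradient only if it tracks its rRNA.

Finally, soften the mRNA conclusion. If EDTA can remove a structural protein from the ribosome, it could remove a subunit-bound enzyme too. Distinguishing the two explanations takes independent evidence, such as crosslinking with magnesium present.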